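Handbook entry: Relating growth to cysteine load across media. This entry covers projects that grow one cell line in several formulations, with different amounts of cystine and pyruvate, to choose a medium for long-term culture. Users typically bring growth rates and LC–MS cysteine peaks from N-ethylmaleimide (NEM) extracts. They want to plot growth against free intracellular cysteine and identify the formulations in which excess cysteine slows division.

Cysteine peaks from NEM extracts include cysteine that was reversibly bound to pyruvate, because capping draws it out of the adduct. Plotting them can make protected cultures appear tolerant of high free cysteine.

1. Harvest saline-washed cells in 80% methanol without NEM, which preserves the adduct, 2MTDC. Match culture times, since the markers below accumulate.
2. Prepare standards by incubating 2.5 mM labelled cysteine with 1 mM dihydroxyacetone phosphate or glyceraldehyde-3-phosphate for an hour at 37°C. Quench with ten volumes of NEM solvent.
3. Match extracts for cell volume and spike equally. Keep an unspiked portion for 2MTDC, because the standards contain NEM.
4. Quantify the products, 1DC and 3GC, by HILIC ([M−H]⁻ 192.0336). Cells form them irreversibly, so they record exposure to free cysteine.
5. Plot growth against each standard-normalised signal, relative to one reference medium. This axis cannot supply a threshold concentration.
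6. Check triose phosphates and spent medium, because precursor shifts or export also move the signals.
7. Confirm that the markers rise with cystine, as validation covers few cell lines.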